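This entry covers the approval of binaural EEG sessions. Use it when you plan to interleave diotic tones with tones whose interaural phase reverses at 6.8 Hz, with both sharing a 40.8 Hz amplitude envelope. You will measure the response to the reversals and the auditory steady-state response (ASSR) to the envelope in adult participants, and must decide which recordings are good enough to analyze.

A quick report that labels unequal ASSRs as recording failures would condemn usable sessions. Switching raises the average measured 40.8 Hz ASSR above the diotic value, although the envelope is unchanged. The switching response's sixth harmonic might add to the ASSR, or interaural phase differences might alter the 40 Hz response itself.

1. If the ASSRs must agree, modulate at 81.6 Hz and retain 6.8 Hz switching. This matters most, because that rate leaves no detectable difference between conditions.
2. Pilot your setup and verify an ASSR well above noise. These expectations come from 500 Hz tones, ±90° reversals and right-mastoid recordings in mainly older listeners, and need not hold for other arrangements.
3. If you must retain 40.8 Hz, compare conditions there and at 34.0 and 47.6 Hz, which reveal neighboring switching harmonics.
4. Compare nearby nonharmonic bins and artifact rejection rates, since these reflect quality without assuming equal responses.
5. At 40.8 Hz, start by estimating envelope encoding from diotic trials, which contain no switching. When noise and rejection rates are acceptable and similar, approve the session despite an ASSR difference.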